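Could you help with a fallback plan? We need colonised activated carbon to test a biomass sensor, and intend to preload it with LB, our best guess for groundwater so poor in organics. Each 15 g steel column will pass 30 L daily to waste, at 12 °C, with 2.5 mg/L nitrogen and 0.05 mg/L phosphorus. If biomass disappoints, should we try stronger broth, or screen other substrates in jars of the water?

Before setting up jars, consider how much they would reduce the ration. A candidate tested on an incomplete diet gets blamed for what the diet lacks. Mouse pups separated from their mothers and weaned early are stunted on recovery gel but nearly normal on chow, so apparent separation stress is possibly underfeeding.

In a jar, any sugar would depend on one filling's worth of minerals, while LB would arrive fully provisioned. You would probably conclude that sugars are useless and return to broth, having discarded your best option.

Water that limits growth when standing can be sufficient when it keeps arriving. Over eight days your columns get 16 L per gram, amounting to 40 mg nitrogen and 0.8 mg phosphorus. A preload of 10 mg substrate carbon requires about 1.2 and 0.26 mg, so you do not need the minerals in broth.

I would try sucrose next, or even first. It adsorbs strongly, whereas glucose partly washes off, and under flow it can outgrow LB severalfold. Shake each dry gram for a day in 50 mL of sterile 0.48 g/L solution, rinse briefly, and test your sensor around day eight, before the gain fades.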